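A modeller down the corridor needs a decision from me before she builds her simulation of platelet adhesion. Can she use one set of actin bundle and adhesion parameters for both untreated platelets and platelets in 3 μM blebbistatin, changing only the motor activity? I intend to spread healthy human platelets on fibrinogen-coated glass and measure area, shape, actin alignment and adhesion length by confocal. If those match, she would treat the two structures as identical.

Her shortcut assumes an intact cytoskeleton, and my confocal measurements cannot establish that. In these platelets, 3 μM blebbistatin loosens actin bundles, dims myosin IIA clusters and makes vinculin nanoclusters larger, with fewer localizations each. Adhesion length barely changes, and confocal morphology only reveals inhibition above about 16 μM. Probably there is enough myosin activity left for normal shape, but too little for full pulling and crosslinking. So I need to measure packing by super-resolution.

I will split each donor's washed platelets between vehicle and 3 μM blebbistatin, and spread them for 60 minutes at 37 °C in Tyrode's HEPES with 1.8 mM CaCl2. Then I will wash, fix in 3% paraformaldehyde for 15 minutes and permeabilize. All conditions must be stained together, because the readouts depend on labelling.

For τSTED, I will use Star635P-phalloidin for actin and Alexa Fluor 594 for myosin IIA, imaging with 20 nm pixels. I will draw profiles perpendicular to bundles and divide cumulative actin intensity by width, then threshold the myosin clusters and take their median intensity.

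For STORM, I will label vinculin with Alexa Fluor 647, postfix in 2% paraformaldehyde for 10 minutes and image in photoswitching buffer. DBSCAN within adhesions, starting at a 17 nm radius and a 15-point minimum, will give me cluster area and localization density.

On our setup, actin intensity per width should come out lower with the drug than with vehicle from the same donors. If it does not, I cannot offer normal packing as evidence of intact structure.

These readouts are not calibrated against force, so any force values she needs must come from micropost arrays. I will tell her to keep separate structural parameters for the two conditions, and I will supply group comparisons of actin intensity per width, myosin cluster intensity and vinculin clustering to guide them.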